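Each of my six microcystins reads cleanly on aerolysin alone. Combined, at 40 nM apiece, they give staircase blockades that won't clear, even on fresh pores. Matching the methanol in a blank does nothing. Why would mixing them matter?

My best bet is total concentration. Six at 40 nM makes 240 nM. Aerolysin captures microcystins efficiently and holds them a long time, so a second molecule has more chance of arriving before the first leaves, and they may jam together. Steps that successively deepen fit that picture. With wild-type pores in 4 M KCl, LY and LW can step and stick at just 50 nM alone, so keep each at 25 nM or less if they are in your set. The other candidates are a particular pair that traps each other in the pore, or aggregation involving hydrophobic variants such as LF and LW, especially if you premix concentrated stocks.

Run the mixture at 40 nM total, about 7 nM each, then each variant alone at 240 nM as a deliberate overload test. If dilution cures it and singles also jam, it is loading. If only one or two jam, cut those back first. If all six stay clean, return to 40 nM each and add them one by one until it sticks, then test the last addition in pairs. To check for aggregation, compare your premix with the same amounts diluted separately into the chamber.

For usable data, work at the highest dilution that gives enough events and record for longer. Reverse the voltage at the first persistent step, automatically if possible, and exclude blocked time from the rate calculations. If you have LF, LY or LW, try about 160 mV, since they linger at lower voltage, and run your single standards at the same setting. If one pair still jams when dilute, run them in separate mixtures.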